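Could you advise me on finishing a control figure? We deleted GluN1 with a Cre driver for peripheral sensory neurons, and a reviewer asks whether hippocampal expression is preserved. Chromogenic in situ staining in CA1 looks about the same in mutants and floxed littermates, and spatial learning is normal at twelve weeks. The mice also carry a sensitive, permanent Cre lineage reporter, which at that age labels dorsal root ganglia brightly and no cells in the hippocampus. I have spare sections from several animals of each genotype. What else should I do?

Finish the ordinary staining comparison and, if it bears out your impression, report that hippocampal GluN1 expression is preserved. You do not need recordings for this figure.

Nearly normal staining becomes misleading where Cre has been active. There, some neurons can lose both gene copies while their neighbors keep the layer dark and sustain behavior, so individual cells must be tested for NMDA currents. Your lineage reporter, however, labels no hippocampal cells. It would retain a record of earlier Cre activity, and the bright ganglia show that it works. It also needs only one recombination event, whereas the knockout needs two. You therefore have no reason to suspect hidden deletion in CA1.

1. Choose matched hippocampal levels from your mutants and floxed littermates, using tissue collected at the age of behavioral testing.
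2. Process both genotypes together, with the same probe concentration and development time. Stop the reaction before the pyramidal layer saturates, and include a negative control probe to show background.
3. Photograph coded slides with fixed settings. Measure background-subtracted signal in CA1, CA3 and dentate gyrus, treating the values as semiquantitative.
4. Average the sections from each mouse, and compare genotypes with the mouse as the unit. Show every animal and a confidence interval for the difference.
5. Put the reporter images of hippocampus and ganglia beside the staining, so that the reviewer can see where Cre acted.
6. Present spatial learning in its own panel as preserved task performance.

If the comparison shows no difference, you can reply: "We detected no Cre-mediated reporter recombination in the hippocampus, and hippocampal GluN1 mRNA staining was comparable to that of floxed littermates." That answers the question with the material you already have.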